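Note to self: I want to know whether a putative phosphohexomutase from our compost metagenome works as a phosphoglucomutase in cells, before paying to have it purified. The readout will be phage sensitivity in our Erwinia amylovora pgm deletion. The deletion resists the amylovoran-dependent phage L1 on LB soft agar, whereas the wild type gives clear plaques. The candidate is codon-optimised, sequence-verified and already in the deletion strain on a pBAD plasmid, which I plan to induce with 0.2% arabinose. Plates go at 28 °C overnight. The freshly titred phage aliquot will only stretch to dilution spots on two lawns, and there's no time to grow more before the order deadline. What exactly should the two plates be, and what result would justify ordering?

A plaque tells you that L1 could infect and spread, which here depends on amylovoran at the cell surface. Making amylovoran requires sugar nucleotides derived from glucose 1-phosphate, and the deletion has lost its usual route to that compound. Anything that restores the supply could restore plaques, whether or not your candidate is responsible.

So look at what else is on the plate. Galactose could feed the sugar nucleotide pool without Pgm, but you are adding arabinose, which should enter through the pentose phosphate pathway and remain on the wrong side of the block. A bypass seems unlikely. Still, resistance was established on plain LB, and added sugar could increase capsule production through some weak residual activity. The comparison lawn should therefore contain arabinose too.

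Would an uninduced candidate do instead? It would change sugar and expression together, and leaky expression of a good enzyme might rescue both lawns. A wild-type lawn would show that the phage works, but the fresh titration has just done that. Neither earns your second plate.

Clearing itself can also deceive. Concentrated lysate can thin a lawn without productive infection, and capsule-degrading enzyme can leave a translucent patch. Separate plaques at high dilution are much harder to explain that way, because each requires repeated rounds of multiplication.

Make one lawn from the deletion carrying the candidate and the other from the deletion carrying empty pBAD. Grow both with 0.2% arabinose beforehand, and use matched cell densities in LB soft agar with the same arabinose and antibiotic. Spot the same tenfold series on each, down to a few expected plaques per spot, and incubate overnight at 28 °C. Order the purification if the candidate gives countable plaques within roughly tenfold to a hundredfold of the known titre, while a healthy vector lawn gives none at those dilutions. Plaques on both, or clearing only in the strongest spots, would not justify it. I would be fairly confident that such a rescue reflects phosphoglucomutase activity in cells, though glucose phosphate need not be the enzyme's preferred substrate, and a negative could merely reflect poor expression.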